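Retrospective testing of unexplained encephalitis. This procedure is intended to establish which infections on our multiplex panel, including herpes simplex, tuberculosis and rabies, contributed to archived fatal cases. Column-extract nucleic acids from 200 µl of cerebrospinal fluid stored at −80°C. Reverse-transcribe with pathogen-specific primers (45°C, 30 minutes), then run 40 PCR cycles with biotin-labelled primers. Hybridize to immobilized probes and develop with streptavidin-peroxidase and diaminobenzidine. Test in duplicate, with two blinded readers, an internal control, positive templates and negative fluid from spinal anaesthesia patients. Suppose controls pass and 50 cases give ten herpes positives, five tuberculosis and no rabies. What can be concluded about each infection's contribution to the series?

Herpes simplex was detected in 20% of cases and tuberculosis in 10%, and both probably contributed to those deaths where the clinical picture fits. The contribution of rabies remains undetermined and should not be reported as zero.

Rabies virus spreads within neurons, and its RNA reaches cerebrospinal fluid inconsistently and in small amounts. Even fatal cases often test negative in this specimen, so several could be present among the 50. Passing controls show that extraction, amplification and detection worked, but cannot show that an infected patient's fluid contained the target. Duplicates share the same limitation.

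The other two figures are best treated as minimums. Fluid PCR is sensitive for herpes simplex, although very early or late samples can be negative. Tuberculous meningitis yields few bacilli, so 200 µl will miss an appreciable share of cases.

Record rabies as "not detected in cerebrospinal fluid, not excluded". To assess it, test archived brainstem and cerebellum by RT-PCR or antigen staining, and list cases without suitable tissue as unresolved.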